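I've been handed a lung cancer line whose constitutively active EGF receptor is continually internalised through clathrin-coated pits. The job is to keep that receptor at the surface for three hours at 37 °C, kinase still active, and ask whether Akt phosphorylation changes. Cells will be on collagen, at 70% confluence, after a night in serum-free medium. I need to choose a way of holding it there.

The familiar worry is that serum growth factors will swamp the Akt signal, but these cells will have no serum.

What catches my attention is that I know the usual route, and am tempted to treat it as the only one. When a second mechanism can reach the same end, stopping the first leaves the process running. Annexin A2 on endothelial cells is like that: two proteases clip it at nearly the same place, so it stays intact only when both are inhibited.

For me, the pair would be coated pits and raft-dependent uptake. If rafts took over and delivered the receptor for destruction, I'd see less phospho-Akt and announce that signalling needs endocytosis, when I simply had less receptor.

There is a precedent in mast cells. Blocking clathrin alone can deplete constitutively active Kit in about three hours, apparently through a filipin-sensitive route, and closing both routes can preserve it. Labs don't all agree even about Kit, so for my receptor this is only a suspicion.

I'll pilot four conditions: vehicle, 50 µM Pitstop 2, 1 µg/mL fresh filipin, and both from time zero. Filipin alone will tell me whether disturbing cholesterol affects Akt. At three hours I'll stain and blot, and adopt a treatment only if the receptor is at the membrane and its mature band, normalised for loading, holds at the vehicle level.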